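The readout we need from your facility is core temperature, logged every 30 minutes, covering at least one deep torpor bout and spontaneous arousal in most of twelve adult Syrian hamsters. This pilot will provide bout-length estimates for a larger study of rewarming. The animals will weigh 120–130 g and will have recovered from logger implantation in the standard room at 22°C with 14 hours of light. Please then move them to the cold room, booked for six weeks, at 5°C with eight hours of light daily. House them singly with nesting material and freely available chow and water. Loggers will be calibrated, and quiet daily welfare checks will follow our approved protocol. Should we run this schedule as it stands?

The pilot succeeds only if at least seven hamsters enter deep torpor and arouse spontaneously within the booking. Deep bouts typically last a few days, so 30-minute logging is adequate for bout length, although it will describe rewarming only coarsely. Calibration and surgical recovery are covered. Single housing, nesting material and quiet checks at 5°C all suit hibernation. Free chow is also appropriate, because Syrian hamsters store food and eat between bouts, and 120–130 g is a reasonable adult weight.

The remaining issue is the time to the first bout. These animals will arrive from 22°C and 14 hours of light, which maintains summer physiology. Cold and short days do not trigger deep torpor immediately in this species. They start a slow seasonal adjustment, including gonadal regression and increased brown fat capacity. The first bout commonly takes around two to three months, with wide variation, and some animals never hibernate.

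The six-week booking would have to contain that whole adjustment as well as a complete bout. A few early animals might manage it, but a majority is unlikely, and their bouts could be a poor guide for the larger study. Restricting food to hurry them would add a welfare risk and alter the behaviour being measured.

Short days can begin the adjustment without using the cold room. Even after that preparation, however, entry may take several weeks of cold, so six weeks would leave little margin.

The schedule should therefore be changed. Give the hamsters about eight weeks of eight-hour days at room temperature, then move them to 5°C with the booking extended to allow up to twelve weeks. Before implantation, confirm that logger battery life and memory cover the longer schedule, and that the approved protocol permits it.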